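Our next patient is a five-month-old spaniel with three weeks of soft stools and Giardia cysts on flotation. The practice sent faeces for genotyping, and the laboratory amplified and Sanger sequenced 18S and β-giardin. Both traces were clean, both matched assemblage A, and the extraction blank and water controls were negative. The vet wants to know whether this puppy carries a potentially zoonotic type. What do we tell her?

We tell her yes. You would hesitate if the two loci had shown only a dog-adapted assemblage, because each PCR can favour one member of a mixture and both often overlook B. That dog would remain undetermined until an assay able to expose B had worked. But our spaniel's sequences are A, and two agreeing loci are enough to establish presence. Nothing else hiding in the sample could reverse the answer. Report potentially zoonotic assemblage A, and remind her that carriage does not prove anyone has caught it.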